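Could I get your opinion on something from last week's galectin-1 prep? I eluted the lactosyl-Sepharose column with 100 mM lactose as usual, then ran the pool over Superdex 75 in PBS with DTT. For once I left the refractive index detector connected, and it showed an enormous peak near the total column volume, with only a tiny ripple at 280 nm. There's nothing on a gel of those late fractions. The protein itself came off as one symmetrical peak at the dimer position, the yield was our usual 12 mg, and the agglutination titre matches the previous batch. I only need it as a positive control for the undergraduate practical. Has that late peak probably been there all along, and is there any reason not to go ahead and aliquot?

Yes, it has almost certainly been there every time, and you can go ahead and aliquot. The late peak is the lactose from your elution. At 100 mM it is about 34 mg/mL, far more material than your protein, and a refractive index detector responds to both about equally by mass. Lactose runs near the total column volume, has essentially no absorbance at 280 nm and won't show on a gel. The tiny ripple is probably a refractive effect in the UV cell or a trace of something absorbing, such as oxidised DTT.

The trace simply shows the column removing the sugar, as you want it to. A symmetrical dimer peak, your usual yield and an unchanged titre are all the evidence a positive control needs, so I wouldn't run anything else.

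The main thing to guard against in storage is oxidation, which costs galectin-1 its activity. Keep fresh DTT in the buffer at your usual concentration (around 2 mM is typical), snap freeze in portions sized for one class, and store at −80 °C. Thaw on the day, make the working dilution in PBS with fresh DTT, and give the students something around four to eight times the endpoint concentration so that it agglutinates clearly despite uneven pipetting.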